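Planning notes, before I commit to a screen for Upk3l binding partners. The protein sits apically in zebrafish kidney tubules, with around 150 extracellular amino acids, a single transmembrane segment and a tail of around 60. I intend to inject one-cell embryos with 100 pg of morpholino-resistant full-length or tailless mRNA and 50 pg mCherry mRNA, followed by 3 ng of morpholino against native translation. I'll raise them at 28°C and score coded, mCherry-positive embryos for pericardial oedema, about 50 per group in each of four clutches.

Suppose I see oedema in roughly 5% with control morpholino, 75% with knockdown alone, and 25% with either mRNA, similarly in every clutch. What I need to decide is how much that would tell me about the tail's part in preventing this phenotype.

If I called the tail dispensable and later proved wrong, where would the mistake have entered? The control morpholino and mCherry say nothing about how much Upk3l reaches the apical membrane, so I'd look first at dose. Excess tailless protein could compensate for poorer targeting or activity. However, 100 pg is an ordinary dose, spread across the embryo and decaying well before oedema is scored. It could conceal a modest contribution, but a nearly inactive protein is unlikely to match full-length rescue in all four clutches.

Could leftover native protein be supplying the tail? The knockdown-only embryos have the same remainder and still reach 75% oedema. The truncated protein would have to stabilise or cooperate with that remainder well enough to equal the intact protein, which is possible but has nothing here to support it.

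I also wonder whether the injected RNA could simply soak up morpholino. Resistant constructs lack a good binding site, and 3 ng of morpholino outnumbers 100 pg of transcript by roughly a thousand to one, so I can dismiss that.

I would take the result as good evidence that the tail is not required for this rescue. Both constructs remove 50 of the 70 percentage points of excess oedema, about 70%, which points to the extracellular and transmembrane portions as sufficient under these conditions. Subtler roles at native expression remain open, and titrating both mRNAs downwards would probe them. For partners that prevent this phenotype, I would screen with full-length or membrane-anchored tailless protein rather than the tail alone.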